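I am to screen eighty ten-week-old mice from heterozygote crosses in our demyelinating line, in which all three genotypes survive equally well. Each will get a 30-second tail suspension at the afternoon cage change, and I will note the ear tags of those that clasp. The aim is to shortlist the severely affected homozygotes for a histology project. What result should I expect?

One short cutoff for a mixture of severities makes me think of slow responders being counted as negatives. That will probably happen here. Heterozygotes can keep their legs apart for a minute or two before gradually closing, and separating them from wild types takes a continuous six-minute film, measured at 1–2 and 4–5 minutes.

But it matters only if I need to find the mild cases, and my list is for homozygotes, which close immediately. A heterozygote belongs off that list whatever it would do at five minutes. I expect about a quarter of the mice, roughly twenty, to clasp, and I will run the 30-second screen as planned.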